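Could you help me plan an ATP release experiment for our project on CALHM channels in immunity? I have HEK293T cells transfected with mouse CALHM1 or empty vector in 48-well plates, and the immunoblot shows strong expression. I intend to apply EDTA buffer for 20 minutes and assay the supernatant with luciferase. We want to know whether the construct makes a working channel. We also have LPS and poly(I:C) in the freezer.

Your intended assay is suitable. Brief chelation misleads when the channel is CALHM6, which seems to remain intracellular until recruited. For that protein, you would collect from macrophages over three hours in ordinary medium containing poly(I:C), LPS and 1 mM ARL 67156. Your construct encodes CALHM1, which reaches the plasma membrane and opens when external calcium falls, so the immune stimuli can stay frozen.

1. Choose wells of similar density for the construct and empty vector, and rinse them gently, as these cells detach easily.
2. Give half of each group buffer with normal calcium, and the other half calcium-free buffer with 5 mM EDTA at the same pH.
3. Collect the liquid after 20 minutes without disturbing the monolayer.
4. Read ATP against standards prepared in each buffer. Luciferase needs magnesium, so make sure the final reaction has more than the EDTA can bind.
5. Measure LDH to check for leakage from damaged cells.

Subtract the EDTA-induced increase in vector wells from that in CALHM1 wells. A reproducible excess without extra lysis supports a functional channel.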